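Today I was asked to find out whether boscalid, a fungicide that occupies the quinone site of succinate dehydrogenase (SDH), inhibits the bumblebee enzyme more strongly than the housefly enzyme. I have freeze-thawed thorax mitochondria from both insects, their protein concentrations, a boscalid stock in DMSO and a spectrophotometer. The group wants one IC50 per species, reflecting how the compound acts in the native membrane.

My usual dichlorophenolindophenol assay needs decylubiquinone, which would compete with boscalid. Since simple competition gives IC50 = Ki × (1 + [Q]/Km), I would inflate both values, perhaps unequally. I will therefore add no quinone and measure succinate:cytochrome c reductase, which uses the membrane's own supply.

My mixture will be 20 mM phosphate at pH 7.5, 0.1 mM EDTA, 10 mM succinate, 0.5 mM cyanide and 3 µM rotenone, without antimycin. Those protein values won't settle the loading. IC50 depends on the activity present, so I must match uninhibited SDH activity.

I'll preincubate with succinate, then boscalid at constant DMSO, start with 50 µM oxidized cytochrome c and read at 550 nm. After subtracting the rate in 10 mM malonate, I'll fit v/v0 = 1/(1 + ([I]/IC50)^h), with vehicle rate v0 and slope h.

Could complex III be responsible? I'll repeat both titrations with 20 mM glycerol-3-phosphate replacing succinate, bypassing SDH while still using endogenous quinone. A much higher IC50 points to SDH, whereas a similar one means both complexes may contribute.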